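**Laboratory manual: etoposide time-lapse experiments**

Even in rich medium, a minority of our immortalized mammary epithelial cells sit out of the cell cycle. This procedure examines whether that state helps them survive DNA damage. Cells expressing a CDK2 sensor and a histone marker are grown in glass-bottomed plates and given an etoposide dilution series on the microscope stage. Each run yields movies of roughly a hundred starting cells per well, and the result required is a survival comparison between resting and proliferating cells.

These movies arise from two overlapping processes: etoposide kills cells, and it drives cycling cells into quiescence. Survival among starting cyclers is consequently a blend, f × S(converted) + (1 − f) × S(still cycling), with f the converted fraction. When converts are fully protected and f approaches nine tenths, labels fixed at dosing reveal only about a tenth of the benefit.

1. Record 16–24 hours before addition and about 48 afterward, at 12-minute intervals. Quantify the cytoplasm-to-nucleus ratio in all descendants, because the decisive changes follow treatment.

2. Give each starting cell's lineage one of three labels, so that protected converts cannot conceal vulnerable cyclers. Use "already quiescent" for low activity at addition, "converting" for later shutdown, and "persistent" for activity lasting until death or the recording ends.

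3. Recognize shutdown as a drop below 0.6 without division, or daughters remaining no higher than 0.5 from three hours post-anaphase. Tune these values on untreated wells and predefine the handling of discordant sisters to keep calls consistent.

4. Mark death when a nucleus condenses without dividing, and close a lineage at its final death. Draw Kaplan–Meier curves and tabulate class sizes per dose. Retain the two-group result, which shows what the initial state predicts and suffices if conversion proves rare.

5. Recalculate with cell weights halved at every division, since branching lineages have more chances to survive.

6. Pick a time by which most conversion has occurred, classify the cells then alive, and compare their later survival. Without this check, rapid deaths collect under "persistent" and overstate protection. Never count a signal collapse immediately preceding death as conversion.

7. Run p21-knockout and parental cells in etoposide and solvent. Knockouts lack spontaneous quiescence, so protection predicts losses beyond their baseline deficit. Treat this as support only, because p21 acts in other ways too.

8. State the limits. The method has been examined in just one line with modest cell numbers, so confirm it in independent runs and assess long-term recovery separately.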